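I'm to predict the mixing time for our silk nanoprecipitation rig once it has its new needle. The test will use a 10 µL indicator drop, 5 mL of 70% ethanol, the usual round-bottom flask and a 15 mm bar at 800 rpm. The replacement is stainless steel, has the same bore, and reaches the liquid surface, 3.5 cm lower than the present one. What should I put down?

My first thought is "unchanged", but the feed will lose its free fall. How an addition lands can matter far more than its small energy suggests, probably because the impact takes it below the surface to where the currents are.

With the longer needle, I should expect about five seconds where the present arrangement takes about one or less. If I missed that, I might blame any later change in particles on the silk batch.

Under brisk stirring, this much fall is worth a factor of five to eight, so losing it costs at least as much as halving the speed, a factor of three to five. A check at 200 rpm could miss the loss entirely. I'll predict severalfold slower mixing, then film four drops each at 0, 1.75 and 3.5 cm, at 200, 400 and 800 rpm. Since the fastest setting can sacrifice yield, I'll measure size, polydispersity and yield before fixing the clamp.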